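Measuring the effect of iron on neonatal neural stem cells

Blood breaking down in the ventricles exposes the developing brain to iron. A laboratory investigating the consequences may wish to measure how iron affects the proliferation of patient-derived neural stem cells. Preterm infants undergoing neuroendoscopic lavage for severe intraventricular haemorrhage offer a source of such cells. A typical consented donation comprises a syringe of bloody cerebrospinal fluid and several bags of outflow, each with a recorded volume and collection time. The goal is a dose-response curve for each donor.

A dose-response curve describes whichever cells occupy the wells, so the choice of starting fluid comes before assay design. Cultures should be founded solely on cerebrospinal fluid withdrawn before irrigation. Although the bags hold far more liquid, only about one cell in four grown from them can be expected to express CD133 at passage 3, compared with nearly two in three from the initial sample. Combining the two probably lowers purity, and apparent differences in iron sensitivity between donors could then reflect different cell mixtures.

**Collection.** The surgeon applies minimal suction through a 50 mL syringe on the outflow channel before admitting Ringer's solution. The syringe is capped, identified as the first draw and processed without delay. Any lavage held in reserve is grown apart.

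**Establishment.** Cells are sedimented at 370 × g for 10 minutes, and erythrocyte removal is unnecessary. They are taken up in DMEM/F12 supplemented with N2, B27, nonessential amino acids, antibiotics, heparin (2 µg/mL), EGF (20 ng/mL), FGF2 (20 ng/mL) and LIF (10 ng/mL), then plated on Matrigel or poly-L-ornithine/laminin. The initial density must be found by trial. Medium is renewed at 24–48 hours, when small aggregates should be apparent. Subcultures are seeded at 12,000 cells/cm² and double approximately every four days.

**Qualification.** Before iron exposure, passage 3 cells are examined by flow cytometry for CD133, which varies widely among donors, and CD45, which should be absent. SOX2, nestin and NKX2.1 should predominate, with little PAX6. CD34 expression alone is not evidence of contaminating blood. Where the assay demands a purer population, expanded cells are magnetically sorted for CD133.

**Limits.** The supporting evidence is slight and confined to preterm grade IV haemorrhage. Non-haemorrhagic fluid should not be relied on for control cultures, and term-age cultures may lose CD133. Each laboratory can verify the choice of fraction by comparing both from the same infants at the same passage.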